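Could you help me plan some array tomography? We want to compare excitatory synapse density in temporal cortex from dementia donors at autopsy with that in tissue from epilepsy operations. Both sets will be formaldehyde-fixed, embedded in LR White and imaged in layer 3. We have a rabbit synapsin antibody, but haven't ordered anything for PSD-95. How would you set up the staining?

Your groups reach the fixative by different routes, and you will be treating binding as a measure of how much target each contains. That works only if the binding site is equally available in both. Wherever it is hidden or altered, the target seems to be missing.

Biochemists meet this when a protein captured from cell extract won't bind the same partner after purification. The purified molecules have paired up, probably burying the site, and separating them restores binding.

In your study, changes after death could affect an antibody's site in the dementia group alone, producing what looks like massive synapse loss.

The standard PSD-95 clone, K28/43, does fail in this pattern, although the reason is unproven. It labels mouse and surgical cortex well and gives almost nothing specific in identically processed autopsy cortex. Order K28/77, with K28/74 or K28/37 as a second clone, since these siblings label both kinds of human tissue. Titrate on serial 70 nm sections from several donors per group, accepting puncta that persist across two sections next to synapsin. Even working clones aren't known to give equal densities in autopsy and surgical tissue, so add autopsy controls if you can. Use one clone for everybody, and reproduce any drop with the second.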